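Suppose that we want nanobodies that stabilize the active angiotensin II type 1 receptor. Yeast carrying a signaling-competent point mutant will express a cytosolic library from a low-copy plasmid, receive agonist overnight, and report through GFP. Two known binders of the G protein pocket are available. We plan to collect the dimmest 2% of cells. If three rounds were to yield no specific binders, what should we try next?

The selection assumes that a binder changes only how well its target works, yet the two share a cell while the target is being made. A partner that steadies a protein may also help more of it reach its destination. Output then reflects the number of molecules delivered multiplied by the activity that each retains, and either factor can win.

Human receptors often reach the yeast surface poorly, which leaves much room for help. If a nanobody halved signaling per receptor but delivered six times as many, its cell would be three times brighter. A tighter dim gate would only discard it more reliably.

With this receptor, active-state nanobodies can raise agonist-driven output from twofold to more than tenfold without raising the baseline, probably because chaperoning outweighs competition with G protein. The evidence covers only a few related binders, and other pairs show inhibition, so the binding site cannot choose the gate.

Titrate agonist on both known binders and an irrelevant nanobody in the library vector, and compare background-subtracted signals at zero and maximal dose. If the binders enhance, return to the unsorted library and collect bright cells with agonist, loosening the cutoff to retain twofold enhancers. Then sort without agonist, keeping cells at control baseline, and retest the survivors after retransformation.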